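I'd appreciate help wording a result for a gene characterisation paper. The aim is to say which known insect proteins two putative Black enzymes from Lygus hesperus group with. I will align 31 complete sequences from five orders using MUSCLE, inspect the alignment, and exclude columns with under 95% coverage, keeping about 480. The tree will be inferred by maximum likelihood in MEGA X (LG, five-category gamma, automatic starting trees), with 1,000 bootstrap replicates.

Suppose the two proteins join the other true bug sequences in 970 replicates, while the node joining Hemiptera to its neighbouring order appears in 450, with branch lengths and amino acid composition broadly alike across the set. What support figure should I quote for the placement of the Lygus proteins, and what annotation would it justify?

Let's start with what the model assumes, since a poor fit could make the method produce a clade that history did not. LG was estimated from a broad collection of mostly globular protein families, and it relies on reasonably stable composition across lineages. Black is a conserved, soluble enzyme, and we have complete sequences, about 480 well-covered columns and gamma rates to handle variation among sites. To get a false group in 97% of replicates, we would need a strong systematic pull, usually from long branches or shared compositional bias. We see neither, and true bug proteins grouping together is what we would expect from ancestry.

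Next we can ask whether the 45% node undermines the placement. It concerns which order lies next to Hemiptera, and that neighbour can change between replicates while the true bug group stays intact. We should leave that deeper relationship unresolved, but it takes nothing from the grouping we care about.

So we quote 97%, and we could write: “Both L. hesperus proteins grouped with the other hemipteran sequences in the maximum likelihood tree (97% bootstrap support, 1,000 replicates), whereas the relationship of Hemiptera to the neighbouring order was unresolved (45%).” With those reference sequences identified as Black, this supports annotating both as putative Black (aspartate 1-decarboxylase) homologues within the hemipteran clade. We keep “putative” because their activity is inferred from sequence.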